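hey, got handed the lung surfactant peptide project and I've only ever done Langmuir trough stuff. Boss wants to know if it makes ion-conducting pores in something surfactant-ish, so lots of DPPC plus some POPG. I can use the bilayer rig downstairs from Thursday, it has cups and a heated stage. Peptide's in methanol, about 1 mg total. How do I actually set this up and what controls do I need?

I'd paint 7:3 DPPC/POPG at 45 to 50 °C, since DPPC melts at 41 °C and bilayers near their transition can give channel-like events without peptide. Spend Thursday learning on 7:3 POPC/POPG at room temperature, which also makes a useful comparison.

Dry the lipids from chloroform, take up in warm decane at 15 to 20 mg/mL, and keep the stock and tools warm. Prime a 100 to 200 µm aperture, then fill both sides with prewarmed 150 mM KCl, 10 mM HEPES, pH 7. Measure the bath temperature directly and cover against evaporation. Zero the Ag/AgCl electrodes, paint, and wait for about 0.4 µF/cm² and over 10 gigaohms.

Saturated lipids can drop out of decane despite warming, so a cloudy stock may give less DPPC than intended. If it clouds or painting keeps failing, folding bilayers from two monolayers will suit your trough skills. You could also vacuum-dry an aqueous lipid suspension over the aperture, rehydrate, push buffer through the plug and reseal with plain decane. That is a DPPS method, so check DPPC incorporation, for example by looking for a capacitance change on cooling through the transition.

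Record ten quiet minutes at ±100 mV, filtering at 1 kHz. Stir peptide into one side, starting near 10 nM and stepping towards 1 µM, with methanol below 0.5%. Your milligram is plenty, but aliquot it into glass. If it's very hydrophobic and nothing happens, premix it with the lipid at 0.1 to 1 mol%.

Run lipid-only and methanol blanks at the same temperature, gramicidin as a positive control in a separate cup, and ideally a scrambled peptide. Reproducible, dose-dependent steps in at least three membranes support pores, while erratic spikes and rupture suggest general disruption. Repeat at 37 °C afterwards, with fresh blanks.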